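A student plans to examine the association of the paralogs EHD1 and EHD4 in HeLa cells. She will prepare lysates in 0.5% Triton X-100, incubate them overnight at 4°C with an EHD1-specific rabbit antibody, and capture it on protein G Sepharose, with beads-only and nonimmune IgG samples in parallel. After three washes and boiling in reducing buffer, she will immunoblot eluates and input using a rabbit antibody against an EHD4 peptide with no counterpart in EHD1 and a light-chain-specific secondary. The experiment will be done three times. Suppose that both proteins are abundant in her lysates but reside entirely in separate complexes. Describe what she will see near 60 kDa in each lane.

A misleading result here would be an EHD4 band in the EHD1 eluate with both negative controls clean. Working backwards, those controls cannot reveal anything that depends on capturing EHD1 itself, such as association formed after lysis. EHD proteins oligomerize, and an overnight incubation gives them time to mix. However, a convincing band would require appreciable subunit exchange or new assembly in cold, diluted lysate, followed by survival through three washes. EHD dimers are stable, and higher assembly is favoured by membranes, which Triton largely disrupts. More than a trace is therefore unlikely.

Paralog cross-reactivity would also escape those controls, but the capture antibody is EHD1-specific and the detection peptide is absent from EHD1. Rabbit heavy chain, at roughly 50 to 55 kDa, could crowd the region, but reduction separates it from the light chain, and the secondary detects only the latter, near 25 kDa.

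She should therefore see a clear EHD4 band near 60 kDa in the input and no band there in the EHD1 immunoprecipitate, nonimmune IgG or beads-only lanes, apart from any faint shared background. The captured EHD1 will be invisible on this blot, so probing an aliquot for EHD1 would confirm that the blank lane reflects a successful pull-down without EHD4.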